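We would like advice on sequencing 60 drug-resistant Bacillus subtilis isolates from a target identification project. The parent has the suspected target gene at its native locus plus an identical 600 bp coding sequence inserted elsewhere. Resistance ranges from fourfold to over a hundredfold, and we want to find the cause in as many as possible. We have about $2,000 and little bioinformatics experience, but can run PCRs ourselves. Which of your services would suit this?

I don't offer sequencing myself, but I would order amplicon sequencing of both gene copies first, then whole-genome sequencing of selected unexplained isolates. Sequencing all 60 genomes would probably exceed your budget, and short reads can misassign mutations between identical copies.

- Colony-purify the isolates, confirm their MICs and record which came from the same culture, as these may be siblings.
- Amplify each copy separately with primers in its unique flanking DNA, including the promoter. Include the parent.
- Order one Sanger read per product, adding reverse reads for variants or incomplete coverage. At roughly $5 each, allow $700 to $800.
- Spend the remainder on about 10 to 14 genomes, including the parent, at 50-fold coverage or more. Choose unexplained isolates across the resistance range, and ask for annotated variants and copy number analysis against your parent.
- Check any recurring genes in the remaining isolates by PCR and Sanger sequencing.

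A change in only one copy can be the cause, because a resistant target is often dominant. If your drug activates a nonessential oligomer such as ClpP, even defective subunits can be dominant by trapping good ones. High resistance may then come from mutating the copy expressed most during drug exposure, and lower resistance from the weaker copy, so check both in every isolate. Otherwise, low-level resistance more often reflects efflux or increased expression, including amplification that Sanger sequencing will miss.

Pilot a dozen isolates across the resistance range first. If few have target mutations, move the money to genomes, and get quotes, since a batch price near $30 would cover everything. Confirm leading candidates by transforming them into the parent at the same locus and remeasuring the MIC.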